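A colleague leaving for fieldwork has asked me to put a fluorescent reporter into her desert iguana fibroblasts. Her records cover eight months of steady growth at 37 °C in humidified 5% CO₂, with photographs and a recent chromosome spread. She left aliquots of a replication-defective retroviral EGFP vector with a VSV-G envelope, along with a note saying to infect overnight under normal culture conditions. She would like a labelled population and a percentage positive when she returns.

Reptile cells and a mammalian vector make me pause. Many such cultures are kept around 26 °C, and infecting them there sacrifices much of the delivery. In that situation the remedy is to borrow a 37 °C incubator for one night and send the cells home afterwards.

Her records settle the matter, though. This culture has been growing at 37 °C for eight months. The difficulty comes from a cool incubation, and these cells will not have one. Her instruction is correct as written, with no temperature shift or heat tolerance test needed.

Here is what I will do, using biosafety level 2 practice throughout.

1. I will plate the fibroblasts in six-well dishes and let them cover about 40% of the surface, which leaves space for further division.

2. For each of three wells, I will combine 1 mL of filtered vector supernatant with 1 mL of complete medium and bring polybrene to 6 µg/mL. These are ordinary starting amounts that I can adjust later.

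3. I will keep two wells free of vector, adding polybrene to just one, so I can tell whether the additive bothers this line.

4. Everything will sit in her usual incubator from five in the afternoon until nine the next morning. Each well then gets 2 mL of fresh medium in place of the inoculum and stays at 37 °C.

5. I will measure the percentage of living cells that fluoresce on day three and again on day six, setting the threshold from the untreated well.

6. I will expand the labelled population, confirm that it still makes EGFP, and check its shape and chromosomes against her records.

Should the percentage disappoint, I will examine the potency of the aliquots and whether the cells were actively cycling. Extra warming would have nothing to fix.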